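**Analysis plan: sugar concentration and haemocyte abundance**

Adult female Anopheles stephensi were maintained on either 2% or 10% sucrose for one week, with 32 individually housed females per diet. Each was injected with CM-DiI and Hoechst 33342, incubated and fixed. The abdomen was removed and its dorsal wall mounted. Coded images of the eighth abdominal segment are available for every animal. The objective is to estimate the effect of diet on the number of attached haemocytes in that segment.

Use the existing dissected mounts and analyse their counts without adjustment. Dissection compromises CM-DiI counts in the thorax and first abdominal segment, where injured flight muscle takes up the label and masks cells, making intact imaging preferable. These images come from segment eight, at the far end of the abdomen, where whole and dissected preparations give similar numbers.

An observer unaware of diet will count CM-DiI-positive cells within the segment boundaries, confirming nuclei with Hoechst. Specimens will be excluded only if the segment is torn, folded or out of focus, and those decisions will be made before the codes are broken. Background brightness will be recorded to check that cells are equally easy to see on both diets.

Each female will contribute one count to a negative binomial regression with diet as the predictor. Staining day will be included if specimens were processed on several days. The report will show individual counts, exclusions by group, and the ratio of mean counts with its 95% confidence interval.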